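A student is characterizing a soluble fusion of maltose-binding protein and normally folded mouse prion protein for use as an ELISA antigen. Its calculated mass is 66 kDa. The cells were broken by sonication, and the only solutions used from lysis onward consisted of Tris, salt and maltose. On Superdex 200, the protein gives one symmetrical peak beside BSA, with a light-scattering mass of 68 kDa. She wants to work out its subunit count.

Elution reflects size provided nothing sticks. Detergent-treated prions apparently stick until micelles release them near BSA, and those micelles can dominate scattering. Since findings vary between labs, such preparations each need checking by sedimentation. Late-disease particles mostly span hundreds of kilodaltons to megadaltons, although early or in vitro amplified material can be small.

This soluble fusion never met detergent, so there are no micelles to release it or scatter light. The usual calculation therefore follows. Subunit count equals measured mass divided by chain mass, and 68/66 is about one. She should report a monomer.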